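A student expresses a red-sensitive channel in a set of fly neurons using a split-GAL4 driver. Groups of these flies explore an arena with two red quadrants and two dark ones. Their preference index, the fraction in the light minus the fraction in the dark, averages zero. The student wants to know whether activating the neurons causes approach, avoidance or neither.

**Does this score establish neutrality?**

No. Empty split-GAL4 flies carrying the effector can favor red light. If they scored +0.2, this line's effect would be −0.2, suggesting avoidance.

**What should the student do?**

Cross the matching empty split-GAL4 to the same effector, interleave identically treated groups, and estimate experimental minus control preference with a confidence interval.

**Could empty conventional GAL4 or a published baseline substitute?**

Neither will do. Conventional controls can lack the attraction, and evidence about its size is sparse, so the student must measure it locally.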